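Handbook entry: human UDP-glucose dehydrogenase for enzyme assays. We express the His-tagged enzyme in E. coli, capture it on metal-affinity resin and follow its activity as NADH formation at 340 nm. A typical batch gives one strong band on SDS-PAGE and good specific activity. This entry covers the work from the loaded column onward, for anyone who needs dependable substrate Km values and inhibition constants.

The enzyme copurifies with UDP-4-keto-xylose, a host metabolite that mimics UDP-xylose and stabilizes the inactive hexamer. It survives high salt, dialysis and gel filtration, causes a lag, and inflates apparent Km, roughly twofold for UDP-glucose and perhaps tenfold or more for NAD+. Gels and maximal activity miss it.

1. Wash away host material with phosphate (50 mM Na/K phosphate, pH 7.8) containing, in turn, 300 mM NaCl plus 5 mM imidazole, then 1 M NaCl, then 10% glycerol. Run each to baseline.
2. **Strip the inhibitor with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.** Continue until the 260 nm peak passes, preparing 20 column volumes as a first guess. Omit glycerol, which complexes borate and lowers the pH. The wash is established on cobalt, so check Ni-NTA washes for lost protein.
3. Elute with phosphate containing 300 mM imidazole, then dialyze, because imidazole interferes with the spectra.
4. Scan an aliquot at about 7 mg/mL. Boil it for one minute to release any nucleotide, cool, centrifuge and scan the supernatant.
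5. Using 1 cm absorbances, calculate molar nucleotide as supernatant A262 / 9,820 and molar subunits as (original A280 − supernatant A280) / 50,600. If their ratio is not near zero, extend the borate wash.
6. Confirm removal with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, preferably by stopped flow. The lag should be absent, and five minutes of preincubation with 1 µM UDP-xylose should restore it.
7. Fit saturation curves to the Hill equation, because mild negative cooperativity for NAD+ remains. For inhibition, take steady-state rates after the lag and before 10% substrate depletion. Globally fit at least three curves with apparent Km = Km(1 + [I]/Ki), letting their Hill coefficients differ. Expect a UDP-xylose Ki around 0.4 µM.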